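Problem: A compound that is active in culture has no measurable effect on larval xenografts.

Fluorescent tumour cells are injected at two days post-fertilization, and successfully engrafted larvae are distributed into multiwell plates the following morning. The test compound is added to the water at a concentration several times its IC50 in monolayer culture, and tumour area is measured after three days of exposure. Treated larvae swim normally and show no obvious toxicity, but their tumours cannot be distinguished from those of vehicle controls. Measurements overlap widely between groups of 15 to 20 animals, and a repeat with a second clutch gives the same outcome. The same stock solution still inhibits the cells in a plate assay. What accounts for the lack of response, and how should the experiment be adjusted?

The most likely explanation is that too little compound reaches the tumour. Bath concentration is a poor guide to tissue concentration, and several times the culture IC50 is often insufficient. The lack of toxicity fits this, although it does not prove it.

1. Exposure is inadequate. Find the maximum tolerated concentration in uninjected larvae using a threefold dilution series at the assay temperature. Treat at or just below it, renewing daily, with DMSO at 0.5% or less and no precipitate. If uptake is poor, inject the compound into the circulation.
2. Control tumours barely grow, or regress before measurement. A cytostatic effect is then invisible. Yolk grafts may stay flat, shrink, or grow and then drop by your endpoint at six days post-fertilization. This varies between lines and labs, so image controls daily in a pilot comparing yolk and perivitelline space at 34 to 35 °C. Use the site that supports growth, and if size peaks, fix that day as the endpoint.
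3. Area is too noisy. With 15 to 20 animals, a modest effect is easily missed. House larvae singly, express each tumour relative to its starting size, and add cleaved caspase-3 and phospho-histone H3 staining.

The quickest discriminating experiment compares vehicle, the maximum tolerated dose and a drug known to work in this model, with a marker of target inhibition stained in the grafts. An unchanged marker points to exposure, which LC-MS on rinsed larvae can check. A failed positive control implicates the assay. If the target is inhibited and the positive control works, the cells probably depend less on that target in vivo.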